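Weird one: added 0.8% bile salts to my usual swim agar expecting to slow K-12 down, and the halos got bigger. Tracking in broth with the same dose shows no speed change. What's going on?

My best bet is a softer gel. Bile salts can weaken swim agar, letting cells spread further with no change in swimming speed.

Check whether your preparation does this by comparing how far identical small beads sink in uninoculated plates over a fixed time at assay temperature. If it does, pour bile plates at 0.30, 0.35, 0.40 and 0.45% agar and choose the closest to your control in firmness, never by halo size. Assay neighbouring concentrations too, since pore structure may still differ.

Dilution also softens gels. If you added bile from a 10% stock to finished medium, you diluted 0.3% agar to about 0.276%, which is enough to matter. Give the controls the same volume of water, and match the pH and added sodium too.

Next, check for surface spreading. Bile salts are surfactants, and better wetting can let cells travel across the top of the plate or between the agar and the plastic. Look for a film that wipes off or a lobed edge, and cut through the halo to see where the cells are. Then repeat with plates poured together, dried equally and stabbed only halfway down.

If the halos are still larger at matched firmness and truly within the agar, look at behaviour. Cells need tumbles to escape dead ends in the gel, and they follow gradients created by consuming nutrients, so bile could alter either process. Reanalyse your existing tracks for run length, tumble frequency and the fraction of cells moving. If you tracked straight after adding bile, repeat after three or four hours of growth in it, since a brief exposure would miss changes in gene expression. Run growth curves alongside, although faster growth at this dose would surprise me.

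Photograph those matched plates hourly, in triplicate, and plot radius against time. An earlier start with the same slope means a shorter lag, while a steeper slope means faster migration. Include a nonmotile strain such as a motA mutant to detect passive spreading, though it may stay put even in softened agar. If the effect survives these controls, it is worth pursuing with a dose series from 0.1 to 0.8%, matching firmness even at the lowest dose.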